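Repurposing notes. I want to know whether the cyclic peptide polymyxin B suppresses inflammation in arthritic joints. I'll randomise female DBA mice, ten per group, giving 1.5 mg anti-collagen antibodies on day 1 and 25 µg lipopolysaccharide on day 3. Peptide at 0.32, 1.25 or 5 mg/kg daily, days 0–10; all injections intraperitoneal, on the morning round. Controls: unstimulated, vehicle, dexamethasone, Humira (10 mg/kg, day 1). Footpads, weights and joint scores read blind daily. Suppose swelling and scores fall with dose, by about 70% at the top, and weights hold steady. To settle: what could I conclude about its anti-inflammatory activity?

Let's draw the timeline. Antibodies bind cartilage from day 1, and lipopolysaccharide on day 3 supplies the push that turns this dose into robust arthritis. Our peptide is present from day 0, so could it prevent induction? Early dosing alone would just make this a prevention study. But polymyxin B binds lipid A and neutralises lipopolysaccharide, and we are putting both into the same cavity on the same morning.

Now we size it up. A mouse of roughly 20 g receives 6, 25 or 100 µg of peptide, about 5, 20 or 80 nmol, against a few nanomoles of lipopolysaccharide. We go from near parity to a large excess, so neutralisation could readily produce both the dose response and the whole 70% reduction. Steady weights fit that too, because we would also blunt endotoxin sickness. Dexamethasone and Humira show whether the model responds to treatment, but cannot tell us whether the peptide groups received an effective trigger.

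So we could not conclude that polymyxin B suppresses joint inflammation. Most likely, it inactivated our trigger and the mice never developed full disease. To test the real question, we should randomise once arthritis is established, around days 6 to 7, and start dosing then, confirming any benefit in a model needing no lipopolysaccharide, such as K/BxN serum transfer.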